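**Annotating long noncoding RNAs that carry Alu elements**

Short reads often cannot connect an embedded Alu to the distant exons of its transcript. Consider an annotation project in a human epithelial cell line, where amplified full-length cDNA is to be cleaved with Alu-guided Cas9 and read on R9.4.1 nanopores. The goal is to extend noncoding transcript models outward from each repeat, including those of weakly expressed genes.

Cap existing 3′ ends before dephosphorylating and cutting, using 20 U terminal transferase, 0.1 mM ddGTP and 0.25 mM CoCl₂ for 2 µg cDNA. Allow two hours at 37 °C, then heat-inactivate and purify. Phosphatase alone leaves adapter in more than half the pores, whereas capping leaves it in very few.

After cleavage, thermolabile protease (10 minutes at 56 °C, then 15 at 70 °C) multiplies yield by about four. Tail and ligate as usual. With early output approximately forty times higher, the doubly treated library is the one to make for scarce noncoding transcripts.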